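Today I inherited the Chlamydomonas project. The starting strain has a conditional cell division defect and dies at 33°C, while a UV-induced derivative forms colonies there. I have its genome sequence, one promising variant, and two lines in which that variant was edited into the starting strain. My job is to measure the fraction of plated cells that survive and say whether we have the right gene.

Empty plates at 33°C wouldn't settle this. Other UV-induced changes may have helped the derivative survive, and my variant could be useful without being enough. I need conditions where the starting strain almost manages alone.

I'll lower its temperature by half degrees until a few colonies form. Then I'll plate it beside the derivative and both edits at each setting from there up to 33°C, dividing colonies by cells plated. If both edits beat the starting strain only on the cooler plates, I'll call the variant a partial suppressor.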